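A step meant to ready cells for measurement can change the property being measured.

Consider serum withdrawal, used to reduce background before testing receptor activity. It can also reduce a growth factor that the cells make themselves, which probably explains why they stop stimulating their own receptor. They then appear never to have done so.

Or consider pancreatic slices. Tested soon after cutting, they secrete insulin poorly in response to glucose, probably because they are temporarily stressed. The donor's tissue gets blamed for a weakness introduced in the laboratory.

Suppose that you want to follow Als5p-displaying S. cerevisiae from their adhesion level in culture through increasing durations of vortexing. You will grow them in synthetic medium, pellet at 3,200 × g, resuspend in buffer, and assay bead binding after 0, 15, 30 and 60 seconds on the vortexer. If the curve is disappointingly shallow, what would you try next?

Ask what the cells experience before "time zero", since any reaction to it becomes part of the baseline.

| System | Preparation | Apparent natural state |
|---|---|---|
| Cultured cells | Starvation | No self-stimulation |
| Pancreatic slices | Cutting | Weak secretion |
| Yeast | Pelleting and resuspension | Strong adhesion |

The mechanisms differ, and the upward error in yeast reflects Als5p's particular sensitivity to force. A curve that starts too high understates how inducible the cells are.

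Even without vortexing, one spin and gentle resuspension can add about 70% to initial binding. Rest helps slices, but is unproven here, so omit the step. Regrow the yeast in medium buffered at pH 5.5, and slowly pipette 1 mL of culture into each tube for the zero point. Limit shaking with beads to ten minutes. Before restoring any buffer exchange, perform it with the culture's own medium and require agreement with never-spun cells.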